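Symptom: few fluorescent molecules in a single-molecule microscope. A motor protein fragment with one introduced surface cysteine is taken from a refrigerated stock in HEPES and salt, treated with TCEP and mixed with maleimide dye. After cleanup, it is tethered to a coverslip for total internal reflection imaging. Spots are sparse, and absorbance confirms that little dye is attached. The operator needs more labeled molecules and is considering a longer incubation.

Run a nonreducing SDS gel before changing the incubation. Load untreated protein, TCEP-treated protein and protein given 10 mM DTT for 30 minutes at room temperature. A band at twice the monomer mass that DTT removes means that the cysteine was tied up in a disulfide. Such dimers can survive TCEP. How often this happens is unknown, so let these lanes choose your reductant.

Reduce the batch under conditions that leave essentially only monomer, going more gently if the protein needs native disulfides. Desalt thoroughly, since DTT consumes maleimide. Immediately add a fivefold molar excess of dye, allow two hours at room temperature near pH 7.4, and remove the free dye. If labeling stays weak, revisit reduction and desalting.

An overnight reaction may fill the field with spots, but maleimides also react slowly with lysines and the amino terminus. Those molecules can still bind their partners while reporting from the wrong positions. Before interpreting traces, digest a sample with trypsin and confirm by tandem mass spectrometry that only the cysteine carries dye.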